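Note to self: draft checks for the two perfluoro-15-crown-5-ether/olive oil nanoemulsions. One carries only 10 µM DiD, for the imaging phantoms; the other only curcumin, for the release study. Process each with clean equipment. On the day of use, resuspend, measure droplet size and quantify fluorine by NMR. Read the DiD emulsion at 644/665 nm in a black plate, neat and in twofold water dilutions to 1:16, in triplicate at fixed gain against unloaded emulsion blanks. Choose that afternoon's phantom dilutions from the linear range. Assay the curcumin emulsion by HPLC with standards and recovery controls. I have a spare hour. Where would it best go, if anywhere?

DiD absorbs strongly, at roughly 250,000 per molar per centimetre, so 10 µM gives an absorbance near 2.5 over a centimetre, or about 0.75 through a 3 mm well. The neat emulsion may therefore read low through inner filtering, with droplet scattering adding further distortion. Does the series go far enough? At 1:16, dye absorbance over that depth is about 0.05, and turbidity is also much reduced. The phantom dilutions come from the measured linear range, so curvature at the top is already allowed for.

Could the dye be quenched inside droplets, where adding water would not dilute it? If oil makes up even a few percent of the volume, the local concentration is a few hundred micromolar. That puts molecules around 15–20 nm apart on average, beyond efficient transfer distances. Crowding at the interface could bring them closer, but a constant brightness per droplet would still preserve proportionality on dilution.

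Might curcumin interfere? It is in a separate emulsion, handled with clean equipment, and absorbs near 425 nm, far from the DiD wavelengths. Its own measurement uses chromatography with standards and recovery controls, which cover incomplete extraction from the oil.

What changes over an afternoon? The fluorocarbon is nearly 1.8 times as dense as water, but a droplet around 200 nm across would settle less than a tenth of a millimetre per hour. Resuspension handles settling during storage, and same-day sizing would reveal coarsening. Fluorine is measured directly, with twenty equivalent atoms per molecule giving ample signal, so nothing depends on inferring it from fluorescence.

Each plausible error is either small or already measured. The spare hour need not go to any further check, so run the draft as it stands.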